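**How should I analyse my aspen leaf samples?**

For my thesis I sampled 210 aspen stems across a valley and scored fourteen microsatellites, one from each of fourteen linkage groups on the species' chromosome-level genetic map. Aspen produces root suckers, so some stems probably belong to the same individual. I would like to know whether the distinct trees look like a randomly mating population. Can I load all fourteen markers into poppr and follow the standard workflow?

**Accepted answer**

Markers that occupy the same stretch of a chromosome are passed on together, however freely the organisms mate. That matters when a panel was assembled without positional information, because some markers may overlap. The permutation test treats them as separable, and their association can be mistaken for clonality unless you first keep just one from each group.

Yours come from fourteen different linkage groups, so that source of association is absent. Yes, use all fourteen and proceed normally.

1. Import the diploid genotypes and inspect missing calls and doubtful allele sizes. Scoring errors can split one clone into several apparent individuals.
2. Define multilocus genotypes from the whole panel and run `genotype_curve`. A plateau indicates that you have enough markers to tell individuals apart.
3. Use `clonecorrect` to retain one stem per genotype. Otherwise, a tree with many suckers contributes the same allele combination many times.
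4. Call `ia` with `sample = 999` on the complete data and again on the corrected data. It calculates r̄d by summing the covariances of between-sample distances over all locus pairs and dividing by Σ√(var(j) × var(k)). Values near zero are expected under random mating.
5. Report both indices with their P values and sample sizes. Lead with the corrected result, since your question concerns distinct trees.

If only the complete data show significant association, suckering is the natural explanation, and the underlying individuals are consistent with random mating. Bear in mind that the test has little power if only a handful of genotypes remain.

If the corrected data also show association, consider whether the valley contains several lineages or recently admixed trees. Test within lineages where you have enough individuals, and check any claims about ancestry against genome-wide SNPs, since a small microsatellite panel can overlook admixture.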